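A neuroscientist would naturally expect a labelling mixture that lights up hippocampal neurons to work in the cerebellum. Yet Purkinje cells there can stay dark, probably because they need more of the vector that switches fluorescence on. A dose suited to easy responders makes harder ones seem incapable.

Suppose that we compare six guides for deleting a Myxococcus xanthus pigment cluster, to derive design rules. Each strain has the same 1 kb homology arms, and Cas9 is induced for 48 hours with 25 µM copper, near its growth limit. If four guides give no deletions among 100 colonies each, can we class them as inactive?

Here too, one dose judges every candidate, so any that need more will score alike, at zero. Copper corresponds to the switching vector, and weak guides, probably short of Cas9, to the dark neurons. Our rules could mistake weakness for inactivity, when the counts only place frequencies below about 3% under this induction.

The dose cannot simply be raised for two days, because Cas9 is toxic. However, cells survive several times the growth-arresting concentration for about one generation. Grow them without copper, wash, induce at 200 µM for four hours, and plate without inducer. Screen about 300 colonies to detect a frequency of 1%. The evidence comes from one locus, and some guides may still fail, but try this pulse before classing any as inactive.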